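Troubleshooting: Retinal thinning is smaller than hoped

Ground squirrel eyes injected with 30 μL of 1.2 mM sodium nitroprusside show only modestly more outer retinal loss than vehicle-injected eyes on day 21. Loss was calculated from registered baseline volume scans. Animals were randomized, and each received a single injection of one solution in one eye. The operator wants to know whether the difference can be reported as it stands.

A small difference arises when treated eyes lose little tissue or when reference eyes lose tissue too. The latter can happen when the reference is the other eye of a squirrel given nitroprusside, since damaging doses can injure both retinas.

Here, each animal received only one solution, so the vehicle eyes come from squirrels never exposed to the drug. The comparison is sound. Subtract mean vehicle loss from mean nitroprusside loss, calculate a confidence interval across animals, and report the modest effect as measured.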